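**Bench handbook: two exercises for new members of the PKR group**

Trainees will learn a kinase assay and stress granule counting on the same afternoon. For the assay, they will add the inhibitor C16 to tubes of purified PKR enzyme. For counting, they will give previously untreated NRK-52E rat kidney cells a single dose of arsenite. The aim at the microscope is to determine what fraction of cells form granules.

Applied to NRK-52E cells, 5 μM C16 suppresses granules without lowering their usual trigger, eIF2α phosphorylation. Here the drug stays in the enzyme tubes, so standard counting applies.

1. Give 300 μM arsenite for 45 minutes to induce granules, leaving one coverslip untreated as a baseline.
2. Fix promptly, because granules dissolve during recovery.
3. Stain endogenous YB-1, since this cytoplasmic protein gathers in granules.
4. Count coded fields to avoid bias, and report granule-positive cells as a percentage of all cells scored.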